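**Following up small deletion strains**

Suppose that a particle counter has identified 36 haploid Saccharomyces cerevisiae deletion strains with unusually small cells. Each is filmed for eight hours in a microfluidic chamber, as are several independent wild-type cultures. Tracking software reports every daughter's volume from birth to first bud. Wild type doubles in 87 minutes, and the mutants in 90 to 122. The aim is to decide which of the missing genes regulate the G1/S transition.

Judge each strain by the minutes its daughters spend in G1, compared with wild-type daughters born at the same size.

Budding volume and volume gain seem more natural measures, but they presume that a slow cell waits until it has grown enough. At doubling times of 86–124 minutes, it actually waits about the usual time and buds smaller. Since ln(V_exit/V_birth) = μT, where μ is specific growth rate and T is G1 duration, the slowest strain here would lose nearly 30% of its log gain with normal timing. It would appear to lack an inhibitor, and a real delay could go unseen.

1. Keep daughters born at least 100 minutes before the last frame, to avoid selectively losing long G1 phases. Collect at least 100 per strain, and 300 for confirmation.
2. Take the overlap between the central 80% of mutant and wild-type birth volumes, and make ten equal-width bins. Matching matters because smaller newborns normally wait longer.
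3. Calculate mutant minus wild-type median duration in each bin. The mean of these differences is the score.
4. Apply a rank-sum test within each bin, and combine the P values by Fisher's method, initially requiring P < 0.001.
5. Score the wild-type replicates likewise to estimate false positives and choose a minimum effect. Some hits will be false even at this cutoff.

Positive scores point to genes that promote G1/S. Negative scores, often around ten minutes, point to genes that restrain it.

Consult size-matched gain afterward. Reduced gain with normal timing indicates a growth defect. A shorter G1 without reduced gain is probably noise, and a longer G1 with reduced gain is ambiguous in very slow strains.

The procedure assumes that mutations and poor nutrients slow cells in equivalent ways. As a check, grow wild type on carbon sources covering the mutants' growth rates and confirm that the curves of duration against birth size coincide. Do not assume the same for mothers, slower strains or other species, and remember that a hit may alter bud emergence rather than commitment.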